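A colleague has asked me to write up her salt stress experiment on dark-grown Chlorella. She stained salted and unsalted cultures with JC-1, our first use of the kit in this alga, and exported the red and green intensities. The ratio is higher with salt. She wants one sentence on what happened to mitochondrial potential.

Most people would write "hyperpolarized," but I need a control first. In the related *Prototheca wickerhamii*, depolarizing CCCP can raise this ratio. That evidence is slim and may not extend to *Chlorella*, so I will stain vehicle, salt and CCCP samples together and divide each background-corrected red/green ratio by the vehicle's. If CCCP falls clearly below 1, I will provisionally accept the usual reading and confirm it with another uncoupler-validated probe. Otherwise, I cannot trust the scale either way, and her sentence can claim only possible mitochondrial perturbation of unknown direction.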